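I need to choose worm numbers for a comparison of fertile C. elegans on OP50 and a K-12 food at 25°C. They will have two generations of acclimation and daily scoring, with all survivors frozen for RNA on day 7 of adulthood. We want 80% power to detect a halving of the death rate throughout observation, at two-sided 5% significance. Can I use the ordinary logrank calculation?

This merges deaths at different ages, which costs power when a responsive period is mixed with an unresponsive or reversed one. Full lifespan comparisons at 25°C suffer from that: diet acts mostly before about day 10, and later deaths can make logrank miss a 15% difference in the mean.

But my records will stop on day 7. There will be no deaths from that later period to do the diluting, so the ordinary calculation applies.

With equal groups, I need 4 × (1.96 + 0.84)²/(ln 2)², or about 66 deaths altogether. I'll divide that by the overall fraction expected to die by day 7, add an allowance for lost worms, and use logrank with survivors censored at freezing.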